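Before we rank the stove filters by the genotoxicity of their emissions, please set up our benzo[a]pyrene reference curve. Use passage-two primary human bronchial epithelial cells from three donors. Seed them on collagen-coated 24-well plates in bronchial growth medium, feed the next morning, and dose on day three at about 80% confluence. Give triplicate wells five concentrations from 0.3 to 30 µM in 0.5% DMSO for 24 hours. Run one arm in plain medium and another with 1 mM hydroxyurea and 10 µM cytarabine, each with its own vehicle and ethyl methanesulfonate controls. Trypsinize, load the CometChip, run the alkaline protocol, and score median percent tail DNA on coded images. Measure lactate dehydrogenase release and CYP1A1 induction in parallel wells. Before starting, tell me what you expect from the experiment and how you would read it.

I expect little change in plain medium and a modest rise with hydroxyurea and cytarabine. Benzo[a]pyrene must be metabolised before it forms bulky adducts, and the comet assay sees those mainly as brief repair gaps, which the inhibitors hold open. The curve may flatten toward 30 µM as solubility and activation become limiting, and the donors will probably differ.

My main worry is a flat curve that I cannot explain. Submerged, undifferentiated bronchial cells may activate too little compound in 24 hours, and CYP1A1 induction would show receptor signalling without proving that enough diol epoxide had formed. Alternatively, adducts could form while the inhibitors trap too few gaps. Ethyl methanesulfonate cannot separate these cases, because it gives comets without activation or trapping. Every control could pass while the assay stayed blind to the damage I need to measure.

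The inhibitors could also cause damage themselves. At 80% confluence in growth medium, cells will keep entering S phase and stalling, which could lift even the median enough to hide a small response. I am unsure how much, but the two vehicle controls will show it directly. Cytotoxicity is reasonably covered by lactate dehydrogenase release, and the DMSO is matched throughout.

I will add benzo[a]pyrene diol epoxide, at about 0.5 µM for the final two hours, to triplicate wells in both arms, and run one donor before committing the other two. If the epoxide responds with inhibitors and benzo[a]pyrene does not, I will read that as insufficient activation. If neither responds, or the inhibitor vehicle already has large tails, the trapping arm is not working usefully. In either case, a low reading could not mean a cleaner filter. A graded rise over the matched vehicle at nontoxic doses is what I need to complete the curve and use it for ranking.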